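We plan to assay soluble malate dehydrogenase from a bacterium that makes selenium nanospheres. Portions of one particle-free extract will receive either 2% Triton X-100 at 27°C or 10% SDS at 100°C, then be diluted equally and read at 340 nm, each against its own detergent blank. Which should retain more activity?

Detergent absorbance is the obvious worry, but your matched blanks cover it. You are also ranking treatments by reputation, which can mislead when "mild" describes one property and the experiment depends on another.

That happens with the selenium particles themselves, whose dispersion depends on a lipid-rich cap. Triton removes less of it than boiling SDS, yet can aggregate them more, while SDS sometimes preserves diameter and sometimes doesn't, for unknown reasons. Labs get mixed results, so anyone treating particles should check cap composition and aggregation separately.

Your extract contains no particles, however, and your readout depends on protein folding, the very property for which Triton earned its reputation. Nonionic detergents generally leave soluble enzymes folded, whereas boiling SDS unfolds them. Expect more activity after Triton and little or none after SDS, and run the assay as planned.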